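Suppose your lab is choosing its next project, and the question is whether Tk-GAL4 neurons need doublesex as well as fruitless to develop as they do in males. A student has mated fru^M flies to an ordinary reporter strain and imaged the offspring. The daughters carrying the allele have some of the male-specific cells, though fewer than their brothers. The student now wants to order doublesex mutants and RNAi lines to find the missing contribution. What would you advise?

Count the cells in fru^M/fru^4-40 females before ordering anything. The student's females have a wild-type allele opposite fru^M, and that combination specifies these neurons only partly. Replace that allele with the deficiency and you should see the male complement, roughly five or six per hemibrain, with doublesex untouched.

You may object that both females have exactly one copy making FruM. They do, and so does a +/fru^4-40 male, whose neurons are normal. Equal copy number does not make genotypes equivalent, although we cannot yet explain why.

So cross the deficiency into the reporter, then bring in fru^M. Compare the two kinds of daughters separately with ordinary females and with +/+, +/fru^4-40 and fru^M/fru^4-40 males. Stain for FruM and record dim cells. Leave out fru^FLP, since that labeling tool is itself a partial loss of fru function.

If the count recovers, the gap points to the allele combination. If it stays low, doublesex becomes worth pursuing. Repeat this check for each population, because some, including P1, really do require dsx.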